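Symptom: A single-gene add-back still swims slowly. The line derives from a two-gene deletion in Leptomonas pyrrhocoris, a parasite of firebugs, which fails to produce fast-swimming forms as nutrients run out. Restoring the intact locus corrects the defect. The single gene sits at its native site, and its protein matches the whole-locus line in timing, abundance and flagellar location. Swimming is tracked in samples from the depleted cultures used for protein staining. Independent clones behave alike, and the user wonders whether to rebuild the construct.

Likely cause: The restored gene cannot support fast swimming without something else in the deleted region.

Reasoning: An apparently sound construct deserves suspicion when it is validated in culture and then asked to rescue development in an insect. In the gut, a trypanosomatid add-back can produce transcript yet lack detectable protein. Such experiments need staining of insect-derived cells beside a whole-locus control before a failed rescue can be interpreted.

Although this organism normally lives in an insect, the swimming assay uses the cultures in which its protein was verified. There is no change of environment between the expression check and the phenotype. The slow cells have the protein at a level and location that accompany rescue in the whole-locus line.

Action: Keep the construct and accept the result. Report that the gene alone is insufficient to restore fast swimming in this deletion background in depleted medium, and show the staining beside the tracking data. Firebug dissections would add nothing to that claim. To identify the missing contribution, test the second gene next.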